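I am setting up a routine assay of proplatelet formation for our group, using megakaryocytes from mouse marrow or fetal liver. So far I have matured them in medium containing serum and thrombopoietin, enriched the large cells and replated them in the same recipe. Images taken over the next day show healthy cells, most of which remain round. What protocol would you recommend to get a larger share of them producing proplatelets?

Proplatelet formation is largely confined to G1, whereas maturation takes repeated endomitotic cycles. Serum suits the growth stage, but leaving it in afterward lowers the yield, apparently because fewer cells settle in G1. You therefore need two media.

Grow the cultures for three to four days in DMEM containing 10% serum and 50 ng/mL thrombopoietin, with 100 U/mL hirudin for marrow. Run the albumin gradient and rinse gently without serum. Then make the change that matters most by resuspending the cells at once in warm DMEM with no serum. Marrow cells can now do without hirudin. Keep thrombopoietin equal in any wells you compare.

Take hourly pictures for 24 hours and report 100 × megakaryocytes with proplatelets / total megakaryocytes. Check survival and cell numbers, as the loss of round cells can mimic an improvement.

Support comes from a single laboratory, and experience elsewhere is mixed. Before making this your standard, divide three or more independent preparations between the old and new media. Retain serum wells whenever you study morphology, cell cycle control or possible stimulants.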